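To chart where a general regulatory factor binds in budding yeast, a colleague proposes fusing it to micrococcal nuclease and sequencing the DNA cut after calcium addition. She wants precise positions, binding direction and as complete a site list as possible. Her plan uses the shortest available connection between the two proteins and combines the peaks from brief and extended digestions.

Most people would start by shortening the tether, hoping to confine the enzyme. Yet dropping 3×FLAG to go from 33 residues to 8 neither tightens cleavage nor makes it one-sided. The profile stays much the same, and practical experience is that some fusions stop cutting altogether.

She should use the long linker and digest permeabilized cells for roughly 30 seconds at 30°C in 2 mM calcium. Fragment-end counts should be scaled by genome size over mapped fragments, with an identically scaled free nuclear nuclease control subtracted. She can then average across 100 bp around strand-aligned strong motifs (p < 0.001). Cutting on one side gives direction, while cutting on both leaves the question open. In the latter case, tagging the opposite terminus is worth attempting, though it may change nothing.

Combining time points would mix dependable sites with doubtful ones. Late peaks with poor motifs might represent fleeting binding or incidental cuts in nearby open chromatin, and the free enzyme control cannot rule out the latter.

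I recommend proceeding with 33 residues and the early site list, admitting late, poor-motif peaks only after independent validation.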